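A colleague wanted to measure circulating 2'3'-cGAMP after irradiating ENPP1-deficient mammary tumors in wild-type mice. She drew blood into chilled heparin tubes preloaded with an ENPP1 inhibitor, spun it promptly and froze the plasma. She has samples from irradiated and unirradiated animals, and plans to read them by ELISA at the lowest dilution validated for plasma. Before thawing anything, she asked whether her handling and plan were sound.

The detail that matters is that this blood came from wild-type animals. Their plasma contains soluble ENPP1 even though the tumors make none, and it can keep hydrolyzing cGAMP in the collection tube.

Protection can be unnecessary when ENPP1-deficient cells are cultured with charcoal-stripped FBS. That serum can lack cGAMP-hydrolyzing activity, so someone who assumes heavy losses may dilute the samples far too little. Fresh mouse blood has undergone no such processing. She was right to collect directly into inhibitor, keep the tubes cold and separate the plasma quickly.

She should proceed as planned. Circulating cGAMP is likely to be scarce, so the lowest validated dilution is a sensible start. She should thaw on ice, include plasma spiked with a known amount to check assay recovery, and multiply readings by the dilution factor. Any sample above the curve can be rerun more dilute. The results will estimate the concentration at the time of the draw. They will not give total tumor release, because some cGAMP was already degraded in the animal.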